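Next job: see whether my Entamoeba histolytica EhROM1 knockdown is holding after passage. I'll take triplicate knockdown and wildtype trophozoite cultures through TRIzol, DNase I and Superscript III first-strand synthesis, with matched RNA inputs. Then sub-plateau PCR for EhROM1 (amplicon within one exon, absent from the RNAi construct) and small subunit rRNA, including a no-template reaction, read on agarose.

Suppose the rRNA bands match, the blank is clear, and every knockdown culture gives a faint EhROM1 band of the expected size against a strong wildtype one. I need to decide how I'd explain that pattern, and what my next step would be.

RT-PCR conventionally distinguishes transcript from genomic DNA by spanning an intron. Entamoeba genes often lack introns, and this amplicon lies within one exon, so both templates give the same band. A no-template blank cannot separate them. However, the samples were DNase-treated, and both lines retain the gene, so any carryover should add similar signal to each and shrink the difference. Creating the pattern would require heavy contamination confined to all three wildtype preparations, which is unlikely. DNA could explain the faint residual band, but that would mean stronger silencing. The construct cannot contribute because it lacks the amplicon.

The method also relies on a reference that tracks input. Ribosomal RNA is very abundant and saturates easily, but matched RNA inputs and sub-plateau amplification address that, making a large hidden loading difference across all three cultures improbable.

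The pattern therefore indicates that the knockdown is holding, with EhROM1 transcript substantially reduced. The gel gives neither an exact percentage nor a protein level. The next step is to run minus-reverse-transcriptase controls on the same RNA to identify the source of the faint band, adding qPCR if a figure is needed, then freeze stocks and proceed with phenotyping at this passage.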